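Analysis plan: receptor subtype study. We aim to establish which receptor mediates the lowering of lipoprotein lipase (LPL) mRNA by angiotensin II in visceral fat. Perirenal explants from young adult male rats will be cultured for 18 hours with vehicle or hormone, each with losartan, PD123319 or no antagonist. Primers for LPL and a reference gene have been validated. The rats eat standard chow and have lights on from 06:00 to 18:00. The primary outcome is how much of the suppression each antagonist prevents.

Euthanasia will begin at 12:00, six hours after lights-on, which is zeitgeber time 6 (ZT6). Blockade can be measured only if the hormone alone has an effect, and fat taken at lights-on or mid-dark can fail to respond even when the donor has eaten. The likely cause is low phospholipase C β4 (PLCβ4), the relay for this signal, which is plentiful from the middle of the light phase until lights-off. A routine 08:30 start would fall at an untested hour near an unresponsive one.

1. Chow and water will remain available until euthanasia, including during transport, because overnight fasting also removes the response.
2. Further rats will follow shortly after 12:00. We will record each time, dissect promptly and freeze a portion of the fat.
3. Each rat's perirenal fat, unmixed with other depots, will supply all six conditions. Preincubation will be constant, and angiotensin II will be used at 1 µM, a reference dose far above circulating levels.
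4. We will calculate ΔCt as LPL Ct minus reference Ct, and ΔΔCt as ΔCt with hormone minus ΔCt in the matching condition without it. Fold change is 2^(−ΔΔCt).
5. Because the timing evidence is limited, a pilot will first compare ΔΔCt directly between 06:00 and 12:00 collections. Its variability will guide the number of rats.
6. In the main analysis, blockade will be estimated within each rat as ΔΔCt without antagonist minus ΔΔCt with antagonist, and reported as a mean with a confidence interval.

If the hormone alone does not suppress LPL, we will draw no conclusion about receptors. We will review collection times and food access, measure PLCβ4 protein in the frozen portions, and test 10-100 nM phorbol myristate acetate, which bypasses PLCβ4 and should lower LPL if the downstream pathway is intact.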